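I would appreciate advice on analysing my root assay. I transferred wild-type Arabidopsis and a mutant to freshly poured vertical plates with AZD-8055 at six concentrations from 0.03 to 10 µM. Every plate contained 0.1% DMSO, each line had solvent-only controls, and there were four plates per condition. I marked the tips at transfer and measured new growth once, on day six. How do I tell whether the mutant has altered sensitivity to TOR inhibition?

Your six-day measurements are suitable for this. A final total misleads when inhibition wears off partway through, as can happen on agar with poorly soluble compounds such as rapamycin. In that case you need daily growth measurements to find when the drug was active. You used AZD-8055, which gives sustained inhibition, so go ahead with an ordinary dose-response analysis.

First, average the new root growth on each plate and treat plates as your replicates. Express each plate mean as a fraction of the same line's solvent mean, so that a naturally short root is not mistaken for a sensitive one.

Next, fit a sigmoid curve against log concentration for each line and estimate the dose that halves growth. Expect wild type to fall somewhere near 0.6 µM, comfortably inside your range.

Finally, report the mutant-to-wild-type ratio of those doses with a confidence interval. A ratio clearly below 1 indicates greater sensitivity, and one clearly above 1 indicates reduced sensitivity. This kind of series can resolve differences of about twofold.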